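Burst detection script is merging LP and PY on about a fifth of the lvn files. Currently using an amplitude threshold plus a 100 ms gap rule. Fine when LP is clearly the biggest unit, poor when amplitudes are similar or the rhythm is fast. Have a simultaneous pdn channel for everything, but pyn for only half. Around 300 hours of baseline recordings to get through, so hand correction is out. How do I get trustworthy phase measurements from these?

Stop relying on gaps, since LP and PY can abut or overlap. I'd define cycles from pdn burst onsets, then classify individual lvn spikes by waveform.

Mask the PD spikes, extract roughly 5 ms snippets, and fit a Gaussian mixture to the first three principal components per file, allowing several PY clusters. Use firing order only to name clusters, because fixed phase windows would bias your measurements.

Run this blind on the pyn files, including fast rhythms, and check that PY boundaries agree within about 0.02 cycles. Check LP against a few hundred hand-labelled cycles.

Where waveforms won't separate, take PY from pyn if available. Otherwise, report only LP onset and PY offset. Track exclusions against cycle frequency so you don't selectively lose fast rhythms.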